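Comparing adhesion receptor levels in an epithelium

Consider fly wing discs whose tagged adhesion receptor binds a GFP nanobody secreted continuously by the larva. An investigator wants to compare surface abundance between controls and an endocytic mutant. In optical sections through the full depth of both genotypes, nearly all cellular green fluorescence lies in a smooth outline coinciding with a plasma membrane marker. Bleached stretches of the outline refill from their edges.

A constant nanobody supply complicates such comparisons when internalized label provides much of the light, since inhibiting uptake can then darken a cell. In these discs, the location and lateral recovery of the signal place it on the plasma membrane, and standard quantification is appropriate. Draw masks from the membrane marker, subtract background, and calculate mean green intensity under matched imaging and nanobody expression conditions. Compare genotypes using one average per larva. A brighter outline in the mutant indicates more receptor at the surface.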